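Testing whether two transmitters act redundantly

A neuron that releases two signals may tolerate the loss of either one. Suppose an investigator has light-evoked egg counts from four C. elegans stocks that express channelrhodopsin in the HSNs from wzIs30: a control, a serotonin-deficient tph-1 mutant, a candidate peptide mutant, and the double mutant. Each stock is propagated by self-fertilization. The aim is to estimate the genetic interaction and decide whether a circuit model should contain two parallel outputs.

Collect the counts again in wzIs30 heterozygotes, and confirm HSN anatomy in all four genotypes before estimating any interaction. The homozygous insertion impairs HSN development in a minority of animals, and mutant backgrounds need not be equally prone to this. Extra damage in the double mutant would resemble redundancy and could put a false pathway into the model.

Each genotype requires its own cross, repeated for every experiment. Fathers are homozygous for the transgene, mothers lack it, and the parents otherwise match, including at lite-1 and lin-15. Their YFP-expressing daughters are picked at late L4, fed retinal for a day and illuminated for a minute, with no-retinal siblings as controls.

From the mean counts, calculate the interaction as (peptide mutant − double mutant) − (control − tph-1). A positive value means that losing serotonin costs more eggs when the peptide is absent, as redundancy predicts. Present its uncertainty, along with latencies and the proportion that never lay.

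This reading requires normal cell bodies, processes and vulval synapses throughout. The transgene's harm is documented only qualitatively, so it cannot simply be subtracted from the original data.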